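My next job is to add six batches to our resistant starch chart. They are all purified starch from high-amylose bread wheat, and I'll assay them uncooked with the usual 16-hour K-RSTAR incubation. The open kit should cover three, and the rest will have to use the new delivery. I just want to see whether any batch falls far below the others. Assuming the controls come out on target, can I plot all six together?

Two kits could mean two lots of pancreatic α-amylase, so I should think about what is in the tubes. With uncooked wheat wholemeal, a different lot can double the result without disturbing the kit controls. For that material I'd stick to one lot, or run every kind of flour with both before combining anything.

These batches, though, are purified high-amylose bread wheat starch. That is the very material that can stay essentially level, along with the controls, while wholemeal shifts. There is no flour in my comparison. A generally weak or badly prepared enzyme is the ordinary sort of fault that the kit control is there to flag, so I can use it in the normal way.

I'll run my usual replicates, put a control in each run and log the lot numbers as always. Any run with a failed control gets repeated. With the controls on target, all six batches go on the same chart, and I'll follow up any that sits well below the rest.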